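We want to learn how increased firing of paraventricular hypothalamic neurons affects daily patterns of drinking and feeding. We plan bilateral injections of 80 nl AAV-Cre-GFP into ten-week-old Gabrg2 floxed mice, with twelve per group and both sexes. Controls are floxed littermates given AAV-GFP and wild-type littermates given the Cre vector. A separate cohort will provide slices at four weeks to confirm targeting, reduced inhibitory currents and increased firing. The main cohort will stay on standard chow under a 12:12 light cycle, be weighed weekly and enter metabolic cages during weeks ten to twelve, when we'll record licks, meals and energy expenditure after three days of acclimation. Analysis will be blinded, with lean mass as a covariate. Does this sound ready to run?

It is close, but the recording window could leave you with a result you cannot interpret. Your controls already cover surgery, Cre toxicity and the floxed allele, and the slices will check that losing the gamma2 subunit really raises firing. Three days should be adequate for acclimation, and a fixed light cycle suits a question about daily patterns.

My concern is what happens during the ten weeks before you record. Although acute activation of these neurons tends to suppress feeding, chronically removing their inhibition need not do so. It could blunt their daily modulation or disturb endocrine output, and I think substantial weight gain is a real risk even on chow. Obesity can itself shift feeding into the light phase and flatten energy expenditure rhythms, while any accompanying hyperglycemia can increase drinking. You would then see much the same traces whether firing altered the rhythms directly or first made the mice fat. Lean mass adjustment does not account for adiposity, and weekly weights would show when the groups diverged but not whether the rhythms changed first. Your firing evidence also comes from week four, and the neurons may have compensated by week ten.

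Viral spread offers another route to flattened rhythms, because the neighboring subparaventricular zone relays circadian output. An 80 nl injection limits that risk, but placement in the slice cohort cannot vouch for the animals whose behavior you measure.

Placement also says nothing about the condition of the cells. What else could months without normal inhibition do to them? Sustained excitation can injure or kill neurons, and losing paraventricular neurons can itself cause overeating, obesity and altered drinking. I cannot tell whether that will happen here, but a lesion could then pass for an effect of increased firing. Neither control is disinhibited, and recordings and GFP show only survivors, so the present design could miss it.

I would run it with two additions. Record the main cohort at weeks three to four as well, when firing is verified and weights may still be similar. Then collect brains at four weeks from the slice cohort and at twelve from the main cohort, mapping the injections, staining for cleaved caspase-3 and counting neurons blind with a stain independent of GFP. Wherever neurons are dying or missing, do not attribute the phenotype to firing. If they survive, the early session gives your strongest evidence, since later compensation remains possible.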